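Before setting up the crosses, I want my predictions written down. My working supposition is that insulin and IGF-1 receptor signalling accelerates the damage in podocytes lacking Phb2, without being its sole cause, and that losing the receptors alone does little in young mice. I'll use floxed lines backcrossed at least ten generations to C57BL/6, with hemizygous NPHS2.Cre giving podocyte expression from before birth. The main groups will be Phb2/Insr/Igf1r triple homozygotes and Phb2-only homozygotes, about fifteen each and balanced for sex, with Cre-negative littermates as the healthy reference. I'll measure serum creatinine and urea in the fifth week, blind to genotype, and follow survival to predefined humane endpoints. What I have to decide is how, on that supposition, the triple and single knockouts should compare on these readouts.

Let's draw two routes from Phb2 loss to podocyte failure, one accelerated by receptor signalling and one independent of it. Deleting both receptors slows the first and leaves the second. Since we suppose receptor loss alone does little at this age, it adds little damage of its own.

Could we get false protection because Cre has six floxed alleles to recombine instead of two? Cre is an enzyme that is not used up, and it is expressed continuously from before birth. A few extra targets should barely delay deletion, whereas mimicking rescue would need a sizeable fraction of podocytes to keep Phb2 for weeks. That is unlikely, and glomerular Phb2 staining can confirm it.

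We might also lose the sickest single knockouts before sampling. That would narrow the measured gap, so we take blood at humane endpoints too, and the survival curves capture those animals.

We therefore predict partial rescue. In week five, creatinine and urea should be highest in Phb2-only mice, lower in triples and lowest in Cre-negative littermates, although triples may still be near normal. Triples should survive longer than singles but still develop kidney failure and reach endpoints before controls.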